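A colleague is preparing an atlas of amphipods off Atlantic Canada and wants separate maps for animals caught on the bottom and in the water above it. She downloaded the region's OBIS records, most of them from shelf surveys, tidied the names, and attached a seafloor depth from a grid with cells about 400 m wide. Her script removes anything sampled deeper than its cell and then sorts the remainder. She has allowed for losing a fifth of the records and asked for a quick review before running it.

Most people would start with the same deletion, since nothing is collected far beneath the seabed. However, a bottom sample sits right at the cutoff, where a slight error in position, depth, or bathymetry can push it over. She should budget for losing about half of the records that have a depth, largely on the shelf, and the survivors may be only a few percent benthic. Results differ between labs and the causes are untested, so she needs to measure her own loss.

I recommend these changes.

First, divide the region at the shelf break, say 500 m, and exclude records that claim a greater depth but plot on the shallow side. This will probably remove well under 1%, although it misses errors within a zone. Report it separately from the cell comparison, because a combined total would confuse gross contradictions with small disagreements.

Second, place records without depth in zones by position, flag them, and retain them for coverage and richness.

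Third, calculate d = sampling depth − seafloor depth, both positive downward, and choose a tolerance t from the reported depth accuracy. A record is planktonic if d < −t, benthic if |d| ≤ t, and below the seafloor if d > t. Keep that last group in the file but off the habitat maps. Count coastal records with no cell on their own. Try all this on a random sample before quoting a loss.

Finally, map the flagged records and tabulate them by source, station, decade, and zone. Small offsets suggest resolution mismatch, while large or constant ones suggest metadata problems. Report counts for several values of t, without assuming that a wider one will rescue most records. She should also see where known burrowing amphipods land. The labels describe position rather than ecology, and filtering could leave false gaps in her bottom map.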